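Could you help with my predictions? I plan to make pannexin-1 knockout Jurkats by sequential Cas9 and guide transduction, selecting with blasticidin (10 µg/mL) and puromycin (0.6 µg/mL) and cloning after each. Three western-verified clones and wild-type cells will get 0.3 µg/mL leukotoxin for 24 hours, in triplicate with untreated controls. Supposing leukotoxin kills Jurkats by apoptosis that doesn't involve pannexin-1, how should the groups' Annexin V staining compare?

Let's start with the dose. Taking leukotoxin as roughly 110 kDa, 0.3 µg/mL is about 3 nM. At perhaps half a million cells per mL, we have around three million molecules per cell against tens of thousands of LFA-1 receptors, so toxin should not run short. Apoptosis takes hours, and we allow 24. Phosphatidylserine exposure comes from caspase-activated scrambling, so Annexin V does not need pannexin-1 to report it.

Could editing and two cloning rounds give us cells that cannot undergo apoptosis? Antibiotic survival comes from resistance enzymes, and cells lacking them still stop growing even if they resist death, so we barely select for that defect. Even if we generously allow one clone in twenty to be defective, three independent clones would all be affected only about once in 8,000 attempts. Their shared Cas9 parent weakens that argument, since one bad pick would affect all three, but that remains unlikely. Testing that parent with staurosporine would check it.

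We should therefore expect all three knockouts and wild-type cells to show a similar, substantial rise in Annexin V staining over their untreated controls, which should sit at roughly 5–10% positive. Clones will vary somewhat, without consistent protection.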